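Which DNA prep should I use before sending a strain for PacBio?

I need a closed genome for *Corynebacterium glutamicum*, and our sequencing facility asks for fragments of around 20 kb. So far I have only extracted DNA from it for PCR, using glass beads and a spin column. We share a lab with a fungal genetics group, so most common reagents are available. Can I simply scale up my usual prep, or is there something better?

Scaling up will give you more DNA, but beads can chop it to 2–8 kb. Swapping them for plain detergent is unlikely to help, because these cells can withstand even a long soak.

Ask your fungal colleagues for Zymolyase 100T. It sounds like the wrong reagent, since your bacterium has no yeast β-1,3-glucan, but the powder is a mixture with protease in it too. That protease may be what helps detergents through the envelope, so don't count on a purified glucanase doing the same job.

1. Grow 25 ml in LB overnight to saturation and spin for 5 minutes at 4,000 × g.
2. Make 2 ml of buffer with 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A.
3. Add 30 units of Zymolyase (0.3 mg at 100 units/mg) and resuspend the cells in it. The mixture works despite the SDS, and you need neither lysozyme nor proteinase K.
4. Give it 30 minutes at 50°C. Your neighbours will say that is too warm, but it is meant to favour the protease, so keep it.
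5. Move it to 37°C for 3 hours and tip the tube occasionally. It should turn syrupy.
6. Extract with phenol:chloroform:isoamyl alcohol in a hood, then precipitate with isopropanol. Invert to mix, and transfer with wide-bore tips.

Before shipping, run a low-percentage or pulsed-field gel, where you want about 20 kb. Smearing below 10 kb points to shearing or degradation. A runny lysate with little DNA points to unopened cells. I can't give you an expected yield, so measure yours on a fluorometer.

Support for this recipe comes from just one isolate, and the protease explanation is unconfirmed. A second tube without Zymolyase will tell you whether it helps your strain. Also be prepared for reads considerably shorter than your input fragments.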